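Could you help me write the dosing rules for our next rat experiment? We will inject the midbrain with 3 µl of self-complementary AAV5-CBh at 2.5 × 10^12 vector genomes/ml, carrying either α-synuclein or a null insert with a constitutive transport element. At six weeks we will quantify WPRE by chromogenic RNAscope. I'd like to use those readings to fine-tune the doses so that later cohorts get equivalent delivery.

The usual first move is to give more of whichever vector stains less. Here that will be the null, and it stays weaker even with 50% more vector. Nobody has pinned down why, so the stain alone doesn't justify an increase.

Match your stocks by droplet digital PCR, making sure replicate dilutions give the same titer. In sections, check that signal covers the target and reaches as far as the dose would suggest. Then, in a few extra titer-matched rats collected before neurons degenerate, measure tissue vector DNA alongside WPRE signal.

Is this certain to settle delivery? No. Matching titers leaves the staining gap in place, the link between spread and dose rests on visual judgment, and a weak lot could pass that inspection. DNA is the more direct check, but it counts inactive genomes too.

It still gives you a sound basis for dosing. If null DNA is low, investigate the lot and surgery. If both readouts match, density is usable at that time point. If only the staining is low, stay at your planned dose and retire density as a delivery measure.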